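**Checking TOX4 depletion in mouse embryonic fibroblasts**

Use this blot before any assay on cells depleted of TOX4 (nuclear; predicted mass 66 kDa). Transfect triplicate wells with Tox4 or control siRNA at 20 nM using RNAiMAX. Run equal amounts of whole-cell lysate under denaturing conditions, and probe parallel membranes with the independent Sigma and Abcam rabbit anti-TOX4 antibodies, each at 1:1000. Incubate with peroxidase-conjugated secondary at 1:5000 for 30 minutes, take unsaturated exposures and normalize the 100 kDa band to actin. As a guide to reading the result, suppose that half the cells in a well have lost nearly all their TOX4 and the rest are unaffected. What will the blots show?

I'll begin with what makes the band. Peroxidase light reports the antibody bound at that position, which, within the linear range, follows the amount of antigen loaded. Lysis pools all the cells in the well. If half contribute normal TOX4 and half contribute almost none, while all contribute actin, the normalized signal should be about half of control.

My first hesitation is that I'm measuring at 100 kDa for a protein predicted to be 66 kDa. Could this be something else? Migration depends on SDS binding and shape as well as mass, and TOX4 has extensive proline-rich and low-complexity sequence of the kind that runs slowly. An apparent mass near 100 kDa is therefore reasonable. If the band were unrelated to TOX4, I would expect it to remain unchanged after siRNA. Two independent antibodies would also have to recognize an unrelated protein at the same position, which seems unlikely.

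I also consider whether background could hide the loss. A comigrating contaminant supplying a fifth of the control signal would only move the remaining fraction from 50% to 60%. It would need to dominate the band to conceal depletion, and would probably make the antibodies disagree. Whole-cell denaturing lysis should recover nuclear protein, and unsaturated exposures remove the main reason for a twofold difference to be flattened.

I therefore expect both blots to show the 100 kDa band at roughly 50% of control, or slightly higher given the residual protein, with unchanged position and similar actin. That would look the same as every cell losing half its TOX4, because the blot gives only the population average. If the next assay depends on which cells are depleted, I would use TOX4 immunofluorescence to distinguish those cases.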